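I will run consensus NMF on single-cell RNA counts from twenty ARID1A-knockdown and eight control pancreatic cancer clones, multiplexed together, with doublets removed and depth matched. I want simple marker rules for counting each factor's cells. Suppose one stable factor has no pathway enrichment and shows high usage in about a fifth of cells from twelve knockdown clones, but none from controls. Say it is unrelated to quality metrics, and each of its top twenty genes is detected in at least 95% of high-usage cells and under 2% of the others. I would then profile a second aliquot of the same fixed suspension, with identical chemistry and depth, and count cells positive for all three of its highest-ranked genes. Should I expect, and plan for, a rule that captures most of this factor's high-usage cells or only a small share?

Requiring three genes at once can lose many cells in single-cell data, because each transcript has its own chance of going undetected. Here I can put a limit on that loss. Each gene is missed in at most 5% of high-usage cells, so even if the three sets of misses never overlap, at least 85% of those cells show all three. Independent misses would give about 86% at that detection rate, and overlapping misses would give more. A high NMF ranking alone would not guarantee this, but these are observed detection rates, with dropout already included.

Would other cells swamp the count? Each gene appears in under 2% of them, so fewer than 2% can show all three. If clones contribute similar numbers, high-usage cells make up a fifth of twelve out of twenty-eight, or about 9% of the total. Even in the worst case, roughly four in five positive cells would then be true high-usage cells, and the proportion would be much higher unless stray detections nearly always coincided.

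Those figures must also carry over to the second aliquot. I am choosing and assessing the genes in the same cells, which can flatter their performance. However, all twenty top genes meet the standard, so I am not relying on three lucky ones. The same fixed suspension leaves no opportunity for the cells to change state in culture, and identical chemistry and depth should preserve detection, apart from modest sampling and handling differences.

The absence of pathway enrichment limits what I can say about the factor's function, but has no bearing on whether its genes are detectable. Its stability, its presence in twelve clones processed alongside the controls, and its independence from quality metrics after doublet removal also make a passing technical accident unlikely.

I expect with high confidence to capture most of the high-usage cells, probably around 85% or more, and I will use the three-gene rule on the second aliquot as it stands.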